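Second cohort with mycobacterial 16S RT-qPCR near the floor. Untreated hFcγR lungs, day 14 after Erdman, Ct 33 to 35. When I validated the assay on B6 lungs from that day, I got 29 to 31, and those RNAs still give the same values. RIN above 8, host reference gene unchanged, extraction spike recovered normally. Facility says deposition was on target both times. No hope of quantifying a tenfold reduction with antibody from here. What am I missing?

Most likely day 14 is too early for this strain. Despite their B6 background, untreated hFcγR mice can carry fewer lung bacteria at two weeks, then catch up by four. Harvest at about day 21, with a second antibody dose around day 10 to maintain exposure. Anti-human responses generally take four to five weeks. Make CFU primary, which should comfortably resolve a tenfold drop.

The gap may vary between colonies and may not explain your whole sixteenfold shift. Ask whether "on target" meant day-one lung CFU, then infect both strains together and measure CFU and 16S from the same lungs at days 14, 21 and 28. Low early CFU only in hFcγR mice implicates the strain, while normal CFU with late Cts implicates extraction.

In that case, suspect incomplete mycobacterial lysis. RIN, host reference, a free RNA spike and your old RNAs can all look fine while bacilli stay unbroken. Check for changed beads, tubes or settings, and re-extract spare lung in TRIzol with 0.1 mm zirconia beads, alongside an intact-bacteria control.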